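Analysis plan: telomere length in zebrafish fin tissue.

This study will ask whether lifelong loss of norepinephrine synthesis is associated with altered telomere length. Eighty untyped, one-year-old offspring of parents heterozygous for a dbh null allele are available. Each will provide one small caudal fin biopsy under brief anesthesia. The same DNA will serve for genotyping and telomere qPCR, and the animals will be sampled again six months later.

All first biopsies will be taken in buffered tricaine at 0.08 mg/ml, made from 5 ml of 4 mg/ml stock and 245 ml of system water. The conventional 0.16 mg/ml is often lethal to adult homozygotes, which survive the lower concentration. Reducing it only after deaths would leave a smaller, possibly unrepresentative mutant group at follow-up. The second session will use the same dose.

Fish will be immersed individually and biopsied once equilibrium and pinch response are lost, with ventilation still regular. Those remaining responsive will recover unsampled, pending veterinary advice. Recovery in fresh water will be timed, with further checks that day and the next. Study animals will not be bred, because homozygotes sometimes die during or soon after mating.

Before comparing telomere change among genotypes, we will compare the homozygote count with the expected 20, whose standard deviation is about four. Since support for the dose is limited to one laboratory's observations, all dead fish will be genotyped, and mortality and recovery times will be tabulated by genotype. Excess mutant deaths after biopsy will be treated as probably procedural.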